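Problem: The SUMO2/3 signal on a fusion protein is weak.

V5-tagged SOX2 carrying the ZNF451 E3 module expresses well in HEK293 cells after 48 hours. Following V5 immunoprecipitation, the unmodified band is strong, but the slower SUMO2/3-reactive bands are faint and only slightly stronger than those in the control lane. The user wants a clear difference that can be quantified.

Omit MG132, and remove it from any inherited protocol. Proteasome inhibitors are commonly used to save conjugates from destruction, but with this module they can make the bands fainter. The probable cause is a shortage of free SUMO2/3 as conjugates build up elsewhere.

Next, inspect the control construct. Both SUMO-interacting motifs must be mutated, because a module with one remaining motif can work in cells even when it looks nearly dead in vitro.

Repeat the pulldown from untreated cells, keeping the lysate cold and including 20 mM N-ethylmaleimide. Quantify each lane as SUMO2/3 signal over V5 signal. Verify the bands by treating another well with 5 µM ML792 for four hours, which should remove them.

Not every laboratory sees MG132 reduce modification, and targets degraded through SUMO may benefit from it. Test yours with and without the drug, measuring free SUMO2/3 and total fusion too. If the ratio and free SUMO drop while fusion levels stay constant, suspect depletion, and check the pellet for insoluble conjugates. Restore MG132 only if it measurably helps.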